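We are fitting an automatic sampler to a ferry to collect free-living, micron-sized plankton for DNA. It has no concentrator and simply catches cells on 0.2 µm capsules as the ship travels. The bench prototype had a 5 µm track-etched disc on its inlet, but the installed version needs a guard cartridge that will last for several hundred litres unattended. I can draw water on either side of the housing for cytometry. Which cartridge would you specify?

The natural first pick is 20 µm, but fibrous cartridges that coarse can still trap around a third or more of your cells within their thickness. Start at 35 µm in pleated polypropylene, accepting that more large plankton will reach the capsules. This rating is not established for every rig, so take replicate counts at working flow and divide outlet concentration by inlet concentration. Do likewise with your disc. Keep the cartridge if the two fractions roughly agree, go coarser if it passes fewer cells, and recheck after a full crossing's volume.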